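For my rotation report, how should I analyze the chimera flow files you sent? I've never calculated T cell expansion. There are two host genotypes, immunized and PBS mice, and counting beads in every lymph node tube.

Use the beads to get absolute T cell numbers per node, then compare immunized with PBS mice within each genotype.

Gate live singlets, CD3 cells, donor cells if marked, then CD4, CD8 and any antigen-specific population. Gate beads separately from ungated events, since your cell gates will exclude them.

Cells per tube equals cell events divided by bead events, multiplied by beads added. Divide by the fraction of the sample stained and the number of nodes pooled.

For fold expansion, divide each immunized mouse's count by the geometric mean of its genotype's PBS group. Plot individual counts too, because different baselines can distort folds. Run a two-way ANOVA on log counts, where the genotype by treatment interaction tests whether the increase differs between hosts.

Repeat for total and bystander lymphocytes. Inflamed nodes swell by trapping circulating cells, which can fail in irradiated mutant hosts and mimic poor proliferation. If only one genotype swells, report expansion as unresolved and compare with unirradiated mice.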